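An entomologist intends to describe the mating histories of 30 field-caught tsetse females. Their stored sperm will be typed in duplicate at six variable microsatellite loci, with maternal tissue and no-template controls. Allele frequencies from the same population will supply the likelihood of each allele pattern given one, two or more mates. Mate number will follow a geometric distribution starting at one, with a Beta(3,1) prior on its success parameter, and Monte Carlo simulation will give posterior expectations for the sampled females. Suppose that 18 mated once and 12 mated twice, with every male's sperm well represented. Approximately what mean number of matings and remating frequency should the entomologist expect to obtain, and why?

Let's start with the true counts. We have 18 + 24 = 42 matings among 30 females, giving a mean of 1.4, and 12 of the 30 have remated.

Could the prior pull us away from that with so few females? Beta(3,1) has a mean success parameter of 0.75, implying 25% remating. But each female's genotype is strong evidence. With both males well represented at six variable loci, a twice-mated female will almost always show more alleles than one male can supply, making the single-mate likelihood essentially zero. Conversely, two males would rarely mimic one at every locus, probably around 1% of the time or less. The prior would need to supply overwhelming odds to reverse these assignments, and it doesn't. Its main influence is to leave a little probability on three mates where we see evidence of two, nudging the mean upward.

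We should also keep track of which quantity we report. Updating with 30 successes and 12 failures gives approximately Beta(33,13), which predicts 13/46, or 28%, remating for a new female. That differs from 40% mainly because the geometric shape expects some females with three or more mates. Our requested estimate, however, averages the posteriors of the sampled females, each anchored by her own genotype.

We should therefore expect about 1.4 matings per female, perhaps slightly higher, and a remating frequency of about 40%, because the genotypes largely determine each female's mate count.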